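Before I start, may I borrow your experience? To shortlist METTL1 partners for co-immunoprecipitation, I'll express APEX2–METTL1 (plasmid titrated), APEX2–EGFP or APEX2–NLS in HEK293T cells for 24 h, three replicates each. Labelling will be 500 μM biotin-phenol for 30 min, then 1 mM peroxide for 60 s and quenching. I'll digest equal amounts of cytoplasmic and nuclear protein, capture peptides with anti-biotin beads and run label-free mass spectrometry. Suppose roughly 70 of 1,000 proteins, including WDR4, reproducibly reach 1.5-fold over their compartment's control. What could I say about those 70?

I first wonder whether unequal enzyme levels could create the enrichment. METTL1 is largely nuclear, and equal protein input doesn't equalise APEX2 activity, so a 1.5-fold mismatch with a control is conceivable. But that would lift most labelled proteins in the compartment together. With titrated expression and only 7% passing, I doubt it explains the list, provided the remaining ratios centre near one.

Next I consider bystanders. The radicals label accessible neighbours, so a bait favouring one part of the nucleus could enrich proteins it never binds. The compartment controls remove much of the general background, and capturing biotinylated peptides largely excludes proteins that merely stick to beads. Some bystanders will remain, but that is acceptable in a shortlist. Recovering WDR4, METTL1's established partner, suggests that the fusion assembles properly and reports a relevant neighbourhood.

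I would call the 70 candidate METTL1-proximal proteins under these expression conditions, and a sound shortlist for co-immunoprecipitation, without claiming direct binding. I would rank them by enrichment and number of biotinylated peptides, then test the best, ideally against endogenous METTL1, with WDR4 as the positive control and an RNase arm to identify RNA-bridged associations.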